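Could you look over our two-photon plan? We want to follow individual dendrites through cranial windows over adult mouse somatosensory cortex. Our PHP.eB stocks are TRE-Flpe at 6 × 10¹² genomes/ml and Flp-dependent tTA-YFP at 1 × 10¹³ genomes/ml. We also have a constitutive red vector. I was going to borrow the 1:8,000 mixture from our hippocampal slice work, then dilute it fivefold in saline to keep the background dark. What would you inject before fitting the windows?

I would begin near 1:300 and drop the saline step. Cortical neurons need more driver than hippocampal neurons to start the feedback that makes them bright, whichever microscope you use. A further fivefold dilution could leave the window almost empty, as activation declines nonlinearly when each cell receives fewer genomes.

Take 3 µl of your YFP amplifier, which holds 3 × 10¹⁰ genomes. One three-hundredth of that is 1 × 10⁸, supplied by 1 µl of your Flpe driver diluted 60-fold. Finish with 1 µl of twofold-diluted red vector.

Since 1:300 is only a starting point, also prepare tubes with driver diluted 20-fold and 200-fold, giving 1:100 and 1:1,000. Leave everything else identical, and deliver about 250 nl per site in replicate animals.

After three weeks, score the yellow fraction of red neurons. A well-infected field with hardly any yellow needs extra driver, while poor red signal suggests a delivery or tropism problem. Select on dendrite separation a little outside the injection core. Watch cell health across your sessions, as prolonged tTA and Flpe expression can be harmful.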